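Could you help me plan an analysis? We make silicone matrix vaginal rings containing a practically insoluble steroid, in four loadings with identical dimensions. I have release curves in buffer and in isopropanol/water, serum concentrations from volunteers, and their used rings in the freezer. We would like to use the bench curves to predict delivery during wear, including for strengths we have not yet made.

Your isopropanol curves arise in excess solvent, where the matrix controls release. Worn rings meet only about 0.5–0.75 mL of fluid, which can apparently saturate despite continuous absorption. Above a threshold loading, delivery then stops rising although the solvent curves still separate.

Start by overlaying the buffer curves. Overlap warns of this ceiling, but closed vessels can saturate when the body does not. Your frozen rings settle the matter, so assay them and subtract residual drug from initial content.

Fit each solvent curve as P(t) = P0 + A(1 − exp(−αt)) + B(1 − exp(−βt)), with burst P0, fast pool A and B = loading − P0 − A. Divide both rates by (1 + γ), choosing γ to reproduce mean release at removal. Do this separately for every loading, because a shared factor cannot produce a plateau.

Interpolate γ for new strengths only within your range, and feed the slowed rates into your pharmacokinetic model. The supporting evidence is thin, so withhold one loading and check that exposure and peak are predicted within 10%.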